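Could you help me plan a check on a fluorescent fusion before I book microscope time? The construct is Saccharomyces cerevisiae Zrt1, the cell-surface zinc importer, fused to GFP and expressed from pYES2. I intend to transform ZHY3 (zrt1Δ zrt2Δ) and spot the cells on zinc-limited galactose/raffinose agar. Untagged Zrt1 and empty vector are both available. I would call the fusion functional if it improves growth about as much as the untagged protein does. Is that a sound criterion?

Yes, it is. The case in which growth scoring misleads involves ER/Golgi ZIPs, which release zinc from organelles. Fly Catsup, for example, slows this very host on ordinary medium by creating a cytosolic zinc excess. There, one looks for rescue by 20 µM TPEN and selective worsening by 3 mM ZnCl₂, with empty vector alongside, and reads the pair as consistent with transport.

You are restoring the yeast's own surface importer under zinc limitation. It supplies the uptake that ZHY3 lacks, so a working fusion should improve growth. Run standard complementation as follows.

1. Transform the host separately with the fusion, untagged Zrt1 and empty vector. Select on medium without uracil, and take several independent colonies of each so that one odd transformant cannot decide the result.
2. Grow them in selective medium under identical conditions. Wash the cells in zinc-free solution to limit carryover, and adjust all suspensions to the same density.
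3. Spot tenfold dilutions of all three strains together on your zinc-limited induction agar. Spot the same dilutions on zinc-replete dextrose agar to confirm that you applied similar numbers of viable cells.
4. Incubate at 30 °C and photograph all strains at the same times, before the denser spots become too overgrown to compare.
5. Read the controls first. Untagged Zrt1 should clearly outgrow the vector. This separation matters most, because it shows that the medium is limiting enough to reveal uptake.
6. Place the fusion between those two references. Intermediate growth suggests reduced function or a lower amount at the surface. Growth like the vector calls for a look at expression and localization.

Accept a fusion that outgrows the vector and approaches untagged Zrt1 as functional in this assay, and go ahead with your imaging.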